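When does a negative mean that nothing is there? I have been reading about autometallography, a very sensitive stain for metals. Brain sections that it leaves blank often show silver or mercury by mass spectrometry, probably because the stain develops only certain inorganic deposits.

Sugar analysts meet something similar. They recognise terminal galactose by clipping it off with a bovine enzyme, but in zebrafish eggs it can sit on another galactose, resist clipping and go uncounted. Both tests let one form speak for a whole category.

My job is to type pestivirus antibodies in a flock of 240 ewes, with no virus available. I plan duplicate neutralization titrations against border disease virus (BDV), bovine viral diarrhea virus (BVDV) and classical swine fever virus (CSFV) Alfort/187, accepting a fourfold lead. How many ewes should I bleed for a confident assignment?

Here too, one form speaks for a category, so unrecognised variants will look absent however often I sample. Alfort/187, a genotype 1 strain, is my stain or enzyme, and antibodies to CSFV-related ovine pestivirus are my hidden metal or sugar. On limited evidence, they neutralize genotype 2 strongly but genotype 1 generally less well than BDV, possibly because surface epitopes differ. More ewes could simply make me surer of a false BDV call.

Before fixing numbers, I will add genotype 2 strains Diepholz and Catalonia01 to the first round, with the ovine virus if obtainable. I will compare each species' highest titer and require agreement across ewes. BDV must outrank genotype 2 to be reported, while a fourfold genotype 2 lead over BDV and BVDV goes to the veterinary authority.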